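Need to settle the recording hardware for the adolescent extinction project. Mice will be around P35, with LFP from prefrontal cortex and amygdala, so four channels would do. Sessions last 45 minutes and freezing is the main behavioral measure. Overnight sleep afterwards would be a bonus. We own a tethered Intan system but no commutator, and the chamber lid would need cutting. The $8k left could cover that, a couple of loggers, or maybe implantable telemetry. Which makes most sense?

I'd use the Intan and add a commutator. It covers your main experiment, synchronizes easily with tones, and puts no battery on a mouse that may weigh only 15 to 20 g. Even adults may prop a heavy device on the floor or wall, nose down or head tilted. Rest and freezing then look alike to both software and hand scorers, which could mask extinction.

1. Buy a motorized or very low torque commutator that supports Intan SPI cables, such as the Open Ephys one, plus two ultrathin cables. With a small headstage and lid work, I'd budget roughly $3,000 to $4,000, pending quotes.
2. Keep the implant, cement and headstage to about 2 g or less, and counterbalance the tether. Use two electrodes per region, with a reference and ground over the cerebellum.
3. Implant around P28 to allow a week of recovery. Check coordinates in two or three pilots, because adult ones can miss the amygdala, and use adhesive cement such as Metabond on the thin skull.
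4. Cut a spare lid, and habituate mice to the tether for 10 to 15 minutes on three days, outside the conditioning context.
5. Sample at 1 to 2 kHz with a passband of about 0.5 to 300 Hz, and send tone and camera TTLs to the digital inputs. Condition untethered if you don't need that day's LFP, since the ground can provide a path for shock current.

The main catch is that cable sway can register as movement during freezing. Mask the cable or track the body, and validate against hand scoring in the pilots. No weight guarantees normal posture, so first film them from the side for 45 minutes, unconditioned, with and without the headstage. If it causes propping or extra immobility, lighten or support the load, or failing that, measure freezing in a separate cohort without hardware. The same rig can record overnight sleep over a home cage, so add a neck EMG wire at surgery.

Loggers are the better choice if the tether clearly alters behavior in your pilots and they pass the same posture check. Check weight with the battery included, since overnight capacity may make them too heavy at P35, and ask for a loan before buying.

I'd choose implantable telemetry only if days of undisturbed sleep in older animals became the priority. Mouse transmitters usually offer just one or two biopotential channels, are bulky for adolescents, and could exceed your budget once receivers are included.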